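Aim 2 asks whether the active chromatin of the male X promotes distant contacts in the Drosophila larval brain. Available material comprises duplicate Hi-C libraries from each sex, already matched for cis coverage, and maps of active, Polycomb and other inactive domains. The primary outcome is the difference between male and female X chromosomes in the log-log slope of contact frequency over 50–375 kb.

We will estimate the contribution of lost homolog pairing before attributing anything to activity. An unpartnered fibre apparently bends more freely and makes relatively more distant contacts, which neither coverage matching nor phased female reads reproduce. Holding chromatin states constant, we will simulate tethered homologs and, in fresh runs, separated copies free to refold. Their slope difference will be the shift expected from unpairing alone. Because support comes from a single model, we will check for the predicted flattening in inactive domains and assign any excess to activity only tentatively.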